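A measurement that cannot tell "in" from "next to" credits a structure with its neighbours' contents.

In membrane simulations, calcium ions bound to lipids can lie at the same depth as ions surrounded by water. A depth profile pools them, so modellers must count direct contacts to measure binding.

In confocal measurements of receptor movement, the focus is far deeper than the cell membrane. Tagged receptors moving beneath it contribute light and can be counted as surface receptors unless they are fitted separately.

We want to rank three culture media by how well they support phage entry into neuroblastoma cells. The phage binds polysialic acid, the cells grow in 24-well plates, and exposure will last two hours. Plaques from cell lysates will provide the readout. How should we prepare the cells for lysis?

A plaque carries no record of where its phage was, so two populations merge again.

| Readout | Wanted | Also counted |
|---|---|---|
| Depth profile | Bound ions | Nearby ions |
| Fluorescence | Surface receptors | Internal receptors |
| Plaques | Internal phage | Surface phage |

Entry will be overestimated, and a medium that merely favours attachment could win.

Here the unwanted population can be physically removed, but the method matters. Limited evidence shows that acid leaves some of this phage attached while harming the cells, and proteases inactivate it only partly. Displace it instead. After two medium washes, give three five-minute incubations at 37 °C in fresh medium containing 1 mg/mL soluble polysialic acid, then five PBS washes. For each medium, harvest matched samples, lyse only one, and titer both. Rank the media by lysed minus unlysed titer, provided the unlysed value is a small fraction of the lysed.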